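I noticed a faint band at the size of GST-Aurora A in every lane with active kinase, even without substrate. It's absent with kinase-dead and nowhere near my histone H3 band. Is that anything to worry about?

No, that's almost certainly Aurora A autophosphorylation. It phosphorylates itself, including on Thr288 in the activation loop of the human protein, so a band at its own size that needs activity but no substrate is just what you'd expect. Its absence with kinase-dead supports that.

Carry on and quantify the H3 band alone, subtracting background from the same position in the no-substrate lane. If the upper band appears in a figure, label it as autophosphorylated GST-Aurora A.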